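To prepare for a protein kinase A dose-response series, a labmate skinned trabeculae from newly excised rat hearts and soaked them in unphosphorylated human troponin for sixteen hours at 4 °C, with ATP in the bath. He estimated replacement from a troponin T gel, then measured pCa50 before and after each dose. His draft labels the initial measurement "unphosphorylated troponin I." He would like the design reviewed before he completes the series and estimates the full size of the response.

Baselines like these arise from two pools of troponin I. Some native protein stays behind with its phosphate, and the recombinant protein spends the night with ATP and whatever kinases survived skinning. Those enzymes probably phosphorylate it despite the cold and the lack of added cAMP. More than half of all the troponin I can end up carrying phosphate, with an average approaching 1 mol Pi/mol. Part of the response may therefore be spent before his first dose, and a replacement gel cannot reveal that.

He should restart the series with lambda phosphatase applied between exchange and measurement. Its position matters most, because any earlier treatment leaves the night for phosphate to return.

Once the exchanged muscle is mounted, he should wash away ATP three times with a rigor solution of 25 mM imidazole, 153 mM potassium propionate, 1.5 mM MgCl₂, 10 mM EGTA and 1 mM DTT. Three washes follow in an EGTA-free version containing 1 mM MnCl₂, as the chelator would otherwise capture the enzyme's cofactor. The muscle then spends one hour at room temperature in this manganese solution with 3,000 units/mL phosphatase. Finally, he should give it three washes of ten minutes in relaxing solution, adjust sarcomere length and record the zero-dose curve without delay.

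To justify the label, he needs Phos-tag Westerns of fresh, exchanged and dephosphorylated tissue, along with a kinase-free time control. The intensity ratio (1P + 2 × 2P)/(0P + 1P + 2P) should fall below 0.1 mol Pi/mol after treatment. Human 1P overlaps rat 0P, so both species need standards. These blots also test the explanation, which rests on little direct evidence. An exchanged value above the fresh value multiplied by the unreplaced fraction points to overnight kinase activity.

Each dose should be compared with that muscle's own dephosphorylated curve, which will probably be shallower and shifted toward lower calcium. Because the phosphatase also acts on proteins such as myosin-binding protein C, the response may have several contributors.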